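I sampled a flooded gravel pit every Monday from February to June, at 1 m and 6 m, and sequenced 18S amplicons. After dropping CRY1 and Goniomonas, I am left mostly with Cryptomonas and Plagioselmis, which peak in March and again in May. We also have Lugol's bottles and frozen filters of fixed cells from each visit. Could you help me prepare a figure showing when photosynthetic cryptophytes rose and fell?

A plot of those reads could show an algal bloom that never happened. Cryptophytes without visible chloroplasts can be abundant and apparently get assigned to photosynthetic genera, so they survive your exclusions. Build the figure from cells scored for plastids.

1. Settle the Lugol's samples, then count and measure chloroplast-bearing cryptophytes. Biovolume is concentration times mean cell volume, summed over taxa.
2. Label the filters by CARD-FISH (fluorescence in situ hybridization with signal amplification), using the general probe CryptoB and, separately, a CRY1 probe. Check specificity and confirm that known phototrophs still fluoresce after processing.
3. Counterstain with DAPI and score every labeled cell for chloroplast autofluorescence.
4. Divide plastidic CryptoB-positive cells by all DAPI-stained eukaryotes, then multiply by eukaryotes per milliliter. Repeat for aplastidic cells.
5. Plot plastidic concentration or biovolume for each depth, with reads and aplastidic cells as separate series.

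Evidence for these hidden cells is limited, so subtract CRY1 from your aplastidic counts to see how common they are in your pit. If they are rare all season, filtered reads may suffice.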